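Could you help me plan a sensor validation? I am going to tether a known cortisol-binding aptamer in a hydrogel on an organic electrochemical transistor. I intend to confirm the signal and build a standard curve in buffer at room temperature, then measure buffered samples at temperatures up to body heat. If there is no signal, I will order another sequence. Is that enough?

Please hold off on replacing the sequence. With this kind of sensor, an aptamer can give no signal at room temperature, still bind in solution, and work well when warmer or cooler. Its response can also change direction, leaving your standard curve with the wrong sign. Cortisol-free output stays much the same, and re-zeroing won't help.

Take one device and test it at your calibration temperature and at the bottom, usual point and top of your working range. At each, run a blank, a mid-range dose and a nearly saturating dose three times, and subtract the response of a nonbinding strand. Keep the middle dose, because temperature affects affinity as well.

If the aptamer is silent, explore several temperatures from 18 to 37 °C, and use titration calorimetry before deciding that it doesn't bind.

Use your single curve if direction and magnitude agree everywhere at both doses. If they don't, temperature control may well be enough, so keep the aptamer, hold it where its response is clear, and build your curve there.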